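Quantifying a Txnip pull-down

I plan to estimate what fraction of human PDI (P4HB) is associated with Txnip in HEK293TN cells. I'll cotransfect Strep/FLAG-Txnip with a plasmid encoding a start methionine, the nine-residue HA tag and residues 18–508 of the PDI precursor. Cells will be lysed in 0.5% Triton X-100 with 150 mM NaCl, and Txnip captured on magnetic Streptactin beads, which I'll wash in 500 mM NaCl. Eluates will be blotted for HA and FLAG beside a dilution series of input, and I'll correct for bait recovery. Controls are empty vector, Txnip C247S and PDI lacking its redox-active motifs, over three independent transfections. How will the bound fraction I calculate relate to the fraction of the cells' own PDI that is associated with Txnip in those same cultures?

PDI enters the ER lumen by means of its signal peptide, residues 1–17. An HA tag ahead of that peptide might interfere with targeting, but your construct omits the peptide altogether. Met-HA-PDI(18–508) will therefore stay in the cytosol, and its KDEL cannot help, because that only retrieves proteins already in the secretory pathway. Txnip is mainly cytosolic and nuclear, so it can freely meet your construct, while a membrane separates it from most endogenous PDI.

Your number will thus describe mislocalised, overexpressed PDI and cannot be converted into the endogenous bound fraction. It will probably be an overestimate, although complexes lost during washing prevent it from being a strict upper limit. The mutants test cysteine dependence, and the recovery correction accounts for uncaptured bait, but neither corrects location.

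Instead, omit HA-PDI and blot input and eluate for endogenous P4HB, or insert HA after the signal peptide and retain KDEL. Block free thiols with N-ethylmaleimide before lysis, and include a mixed-lysate control, since Triton releases ER PDI and allows binding in the tube.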